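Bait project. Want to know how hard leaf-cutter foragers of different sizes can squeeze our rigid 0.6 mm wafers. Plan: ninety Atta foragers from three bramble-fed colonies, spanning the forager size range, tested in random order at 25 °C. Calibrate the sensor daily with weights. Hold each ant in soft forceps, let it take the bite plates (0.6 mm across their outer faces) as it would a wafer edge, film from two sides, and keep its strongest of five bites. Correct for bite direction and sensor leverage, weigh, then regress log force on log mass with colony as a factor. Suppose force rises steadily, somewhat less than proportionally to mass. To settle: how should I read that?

We can start with what geometry predicts. Muscle force follows cross-sectional area, so ants of identical shape would give force proportional to mass to the two-thirds power. A slope somewhat below one is therefore plausible: bigger ants bite harder, but deliver less force per milligram. It doesn't mean large workers underperform, and a slope clearly above two-thirds would beat that geometric expectation.

The most tempting objection is the fixed plate thickness. A small ant must open her mandibles through a wider angle to take 0.6 mm, which changes both muscle length and leverage. If we wanted each ant's maximum force at her best opening, that could distort the slope. But we want the force on a rigid 0.6 mm wafer, and the plates impose that same opening. Any handicap for small ants belongs in our answer, and correcting it away would make the result less useful.

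Could the rig create the trend? Different sizes may bite at different angles or positions, but we film from two sides and correct for direction and sensor leverage. Daily calibration and random order make drift an unlikely explanation, while temperature and diet are fixed and colony is in the model. Restraint could provoke defensive bites unlike ordinary feeding, but we are asking how hard they can squeeze, so the strongest of five is a reasonable measure. Whether they choose to bite that hard, or actually break a wafer, is a separate question.

We should go ahead as planned and read the curve as the squeezing capacity of these foragers at a 0.6 mm opening and 25 °C. Larger foragers squeeze the wafer thickness harder, with force rising somewhat more slowly than body mass. I'm fairly confident that the risk of an artefact is low for that reading, within the size range tested.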